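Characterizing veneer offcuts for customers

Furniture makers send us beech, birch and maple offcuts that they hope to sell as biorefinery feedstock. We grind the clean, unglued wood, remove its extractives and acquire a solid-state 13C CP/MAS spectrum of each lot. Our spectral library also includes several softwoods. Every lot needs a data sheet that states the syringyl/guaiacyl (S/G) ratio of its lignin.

1. Fit each spectrum directly instead of subtracting a library softwood. Subtraction keeps lots in approximate order but understates S/G by about half and shrinks its range, probably because the softwood's 153 ppm shoulder cancels some S signal.

2. Set up 90% Gaussian pseudo-Voigt peaks at 153 ppm for S and at 148.5 and 146.5 ppm for G. Include adjacent signals that would otherwise inflate these areas.

3. Refine the model on a typical lot, keeping centers within about 0.1 ppm so that the assignments hold.

4. Hold centers, widths and shapes constant for all lots and adjust only amplitudes, so that the overlap is divided consistently.

5. Report the area ratio A(153) / [A(148.5) + A(146.5)], averaged over about seven complete refits starting from 90% to 10% Gaussian. Their standard deviation shows dependence on fitting choices.

6. Review residuals and check each species by HSQC, because the approach comes from poplar and has a mixed record elsewhere. Use HSQC outright for straw or other grasses, whose hydroxycinnamates overlap G.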